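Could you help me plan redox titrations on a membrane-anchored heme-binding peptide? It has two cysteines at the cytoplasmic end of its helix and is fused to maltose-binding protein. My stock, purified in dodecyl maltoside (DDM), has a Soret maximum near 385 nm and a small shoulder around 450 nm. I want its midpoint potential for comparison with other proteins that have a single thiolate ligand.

Settle the ligand count first. That shoulder could be the remnant of a two-thiolate site disrupted by detergent, in which case you would titrate an altered species.

Return to the membranes and prepare one portion with fresh Triton X-100, at 1% for solubilization and 0.1% in later buffers. Process another with DDM at 2% and then 0.2%. Scan each against its buffer. If only Triton gives distinct maxima around 370 and 450 nm, titrate that preparation and report both spectra. Few observations underpin this concern, so your peptide may prove unaffected.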